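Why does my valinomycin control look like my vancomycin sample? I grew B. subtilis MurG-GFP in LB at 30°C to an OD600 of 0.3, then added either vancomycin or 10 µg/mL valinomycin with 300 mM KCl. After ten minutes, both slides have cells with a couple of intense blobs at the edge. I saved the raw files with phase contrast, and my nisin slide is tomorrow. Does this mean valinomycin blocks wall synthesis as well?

No, those blobs are expected from depolarization. It appears to sweep some fluid membrane domains together while sparing others, and MurG rides along, still attached. Lipid II binders make blobs too.

Reopen the raw files, exclude phase-pale cells and raise the contrast equally until the faint signal shows. Valinomycin should leave small foci between the blobs, whereas vancomycin should remove them. Tomorrow, expect nisin to add cytosolic fluorescence. These are qualitative patterns, so test wall synthesis by overlaying GFP-MreB frames taken 30 seconds apart. Unclustered, membrane-bound MreB should keep moving under valinomycin.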